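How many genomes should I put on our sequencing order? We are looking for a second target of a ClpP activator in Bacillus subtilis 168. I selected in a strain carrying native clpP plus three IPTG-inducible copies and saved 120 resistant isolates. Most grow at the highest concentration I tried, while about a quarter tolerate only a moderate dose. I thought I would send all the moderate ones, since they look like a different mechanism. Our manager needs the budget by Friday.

Budget for locus-specific PCR and Sanger sequencing, with a small reserve for genomes. Few or none of these isolates may need one.

Your order assumes that four clpP copies exclude clpP resistance. However, ClpP is an oligomer, and subunits with ordinary assembly defects can lock wild-type partners into inactive complexes. A single mutant copy can therefore protect the cell. Your two classes may simply reflect which copy changed. A drug-induced native gene can supply most of the protein and give high resistance when mutated, whereas a weaker added copy gives partial resistance.

Start with perhaps eight isolates per class. Amplify all four loci separately, including promoters, using unique flanking primers. That makes 64 amplicons. Shared primers could bury a mutant signal under three normal ones. Screen any further candidates the same way, and order genomes only when every locus is intact.

Also fund immunoblots of parent and engineered cells in all combinations of IPTG and drug, to estimate contributions during exposure. The link between locus and resistance level has limited support, so confirm it from your sequences.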